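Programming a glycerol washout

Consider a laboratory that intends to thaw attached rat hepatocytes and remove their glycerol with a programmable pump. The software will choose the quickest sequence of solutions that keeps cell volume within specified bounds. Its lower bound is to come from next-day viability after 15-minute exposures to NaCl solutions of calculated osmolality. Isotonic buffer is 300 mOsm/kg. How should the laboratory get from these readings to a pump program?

Tolerance curves are made by drawing water out of cells with a solute, restoring isotonic conditions and measuring what remains alive. The solute can affect the answer. Adherent bovine pulmonary artery endothelial cells give fewer survivors after 15 minutes in sucrose than in NaCl of the same calculated osmolality. Laboratories differ in their results, and the hepatocytes need their own comparison. If they share this response, a salt-based bound could make the pump program too aggressive.

Before programming, test both solutes at the intended limit and one higher level, matched by osmometer. Divide each well's 24-hour viability signal by its starting signal, then by the same ratio for identically washed isotonic controls. Agreement justifies using NaCl alone over that range. If yields differ and images show cell loss, try gentler exchanges. For a persistent gap, test both from 500 to 4000 mOsm/kg in steps of 500.

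Select a limit below the more damaging solute's first appreciable decline. Enter 300 divided by that limit as the minimum fraction of osmotically active volume, the portion that can shrink. Adopt the program once cells survive the complete glycerol procedure.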